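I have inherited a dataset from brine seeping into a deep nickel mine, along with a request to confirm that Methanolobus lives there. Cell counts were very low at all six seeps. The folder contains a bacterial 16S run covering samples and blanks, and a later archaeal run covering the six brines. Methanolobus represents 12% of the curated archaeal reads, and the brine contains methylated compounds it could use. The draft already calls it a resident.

What evidence would have exposed it as an intruder? The blanks only saw bacteria-specific primers, so they are silent on this. Curation against published contaminant genera adds little, given the bacterial focus of their sources. Yet extraction blanks do sometimes yield methanogens, and a suitable food supply cannot tell me where these reads originated.

My priority is to find the original blank extracts and sequence them with the archaeal primers, together with a fresh no-template control, whether or not they visibly amplify. I also want field blanks and mine service water. Failing that, I can test unused reagents from matching lots, though this covers only part of the handling.

I will compare individual sequence variants before curation, noting read numbers and how many tubes contain each, and investigate cross-talk wherever they overlap. Those found across seeps but in no suitable control probably live there.

Meanwhile, I am changing the draft to read: "Methanolobus sequences made up 12% of filtered archaeal reads. They are compatible with the brine chemistry, but contamination could not be ruled out and their origin remains undetermined."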